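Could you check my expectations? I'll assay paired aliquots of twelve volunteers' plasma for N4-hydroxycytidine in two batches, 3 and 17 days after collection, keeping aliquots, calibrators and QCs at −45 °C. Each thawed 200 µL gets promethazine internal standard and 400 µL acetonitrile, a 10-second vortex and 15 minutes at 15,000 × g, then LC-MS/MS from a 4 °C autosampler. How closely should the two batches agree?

Each aliquot is thawed once and extracted in the same way, so the batches differ mainly by fourteen extra days frozen and ordinary variation between runs. Could NHC degrade enough to lower the second batch? A 15% loss in that interval would require a half-life of roughly two months at −45 °C. NHC can be metabolised in whole blood and lost from warm samples, but in separated, deeply frozen plasma those processes should be far too slow to matter over a fortnight. Any small loss during thawing or in the chilled, deproteinised extracts is shared by both batches and their calibrators, so it largely cancels.

You should therefore expect agreement within normal between-run precision. Most pairs should differ by no more than roughly 10–15%, with more scatter near the quantification limit and no meaningful downward trend at day 17. The usual reanalysis criterion requires at least eight of your twelve pairs to differ by no more than 20% of their mean, and you should meet it comfortably.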